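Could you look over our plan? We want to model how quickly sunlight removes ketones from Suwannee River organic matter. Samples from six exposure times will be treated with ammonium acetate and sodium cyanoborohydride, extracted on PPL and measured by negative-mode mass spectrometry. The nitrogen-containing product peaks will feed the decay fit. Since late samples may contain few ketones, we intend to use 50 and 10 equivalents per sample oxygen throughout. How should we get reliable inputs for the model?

Settle the dose before fitting anything. In the unexposed material, 50/10 can give about half the recovered signal of 10/2, whether through less product or poorer recovery and detection. A similar loss in exposed samples could hide weak products and distort your decay curve.

Irradiation changes the material, so run an exposed sample once in 48-hour duplicates at 0/0, 2/0.4, 10/2 and 50/10, plus 10/2 topped up to 50/10 just before workup. Compare nitrogen-containing signal and extracted nitrogen per carbon. Treat ketone estimates as lower bounds, and use 10/2 unless another dose does better.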